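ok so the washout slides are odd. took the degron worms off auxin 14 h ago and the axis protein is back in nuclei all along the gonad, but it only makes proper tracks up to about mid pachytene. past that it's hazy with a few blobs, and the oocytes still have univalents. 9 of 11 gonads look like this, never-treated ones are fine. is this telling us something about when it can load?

Probably, yes. It suggests the protein can only build tracks in early prophase. At roughly a row per hour, nuclei now in mid pachytene were around the transition zone or early pachytene at washout. Those further on would have missed that window, and the univalents fit with that.

The alternatives are that late nuclei load slowly, or that their axes deteriorated during depletion. Fix at about 6, 14, 24 and 48 hours after washout, co-staining for a cohesin and SYP-1. An early window predicts a boundary that travels with the nuclei, with bivalents eventually returning, while slow loading lets late nuclei catch up. Disrupted cohesin would point to a damaged scaffold.

Add an EdU pulse at washout, since tracks well ahead of the labelled front would show loading after meiotic entry.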